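Scored at a glance, a polyploid plant with insertions in both copies of a gene can be recorded as having only one. The PCR meant to detect an intact copy amplifies a related locus instead, and its product is just the expected size.

Fluorescent labelling of DNA nicks has a comparable weakness. Contaminants in the labelled nucleotide can migrate with the DNA on a gel, adding to every sample's brightness and shrinking the fold differences between them. Both measurements pool things that travel alike, and repeating them merely repeats the error.

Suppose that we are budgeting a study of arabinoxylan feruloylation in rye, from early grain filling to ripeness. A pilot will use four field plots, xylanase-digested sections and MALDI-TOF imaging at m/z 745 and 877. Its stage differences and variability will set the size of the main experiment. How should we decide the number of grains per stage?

The calculation assumes that each peak holds one substance, just as the gel readers assumed of their bands. In young wheat it does not. Heavy acetylation produces strong ions at 743 and 875, whose M+2 isotopes mask the feruloylated targets. Like the related locus, they can supply a signal where the target is missing, and like the dye contaminants, they distort ratios. Because they contribute most in young grain, they can even reverse a trend. Rye may do the same, in which case we would size the study around a false difference.

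Settle the digestion before counting replicates. Inspect xylanase-only sections from each stage for acetyl ladders with 42 Da spacing. If these appear, add a ferulate-sparing acetylxylan esterase, such as a verified CE6 enzyme, and raise its dose until the youngest tissue loses them. The peaks at 743 and 875 should vanish, leaving genuine signal at 745 and 877. Run the whole pilot with both enzymes, and calculate replication from those feruloylated-to-nonferuloylated ratios.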